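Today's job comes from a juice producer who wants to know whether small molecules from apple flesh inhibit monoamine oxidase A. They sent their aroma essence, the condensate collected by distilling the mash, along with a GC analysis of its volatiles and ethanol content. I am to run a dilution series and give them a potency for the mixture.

Apple and this enzyme make me think of thaumatin-like protein. It stays in acidified methanol extracts of the flesh, and its fraction is inhibitory, so those extracts need a gel check and separation before small molecules get the credit.

But this sample is a distillate, and proteins aren't volatile. I can go straight to the normal assay. I'll dilute the essence in sealed wells, match ethanol in the controls, subtract enzyme-free blanks and fit the rates. Any IC50 will be reported for the volatile mixture as supplied.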